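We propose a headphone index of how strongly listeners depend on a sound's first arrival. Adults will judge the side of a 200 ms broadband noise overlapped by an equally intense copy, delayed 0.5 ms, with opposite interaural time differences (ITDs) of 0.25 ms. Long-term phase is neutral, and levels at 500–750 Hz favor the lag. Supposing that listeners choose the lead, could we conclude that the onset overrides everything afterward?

This argument credits one part of a stimulus because summaries of the remainder show nothing pointing the same way. Such elimination is unsafe. Opposing moments can cancel in a mean without cancelling for an observer, and a selected region need not represent its neighbors.

The remainder here is the overlap. Its level differences change sign across frequency, and its momentary ITDs tend toward the lead during envelope rises and toward the lag during falls. Treating it as an opponent that the onset defeats would inflate your index.

Levels do carry the image to the lag when they agree across the spectrum, at a delay equal to the ITD. With alternating levels like yours, the lead wins, and it still does with the onset difference removed. The overlap itself favors it, plausibly because hearing emphasizes those within-band rises.

Please add trials in which lead and lag are independent noises, keeping the timing and levels unchanged. Subtract those responses from the identical-noise responses to estimate the overlap's contribution, and report that separately before attributing anything to first arrival.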